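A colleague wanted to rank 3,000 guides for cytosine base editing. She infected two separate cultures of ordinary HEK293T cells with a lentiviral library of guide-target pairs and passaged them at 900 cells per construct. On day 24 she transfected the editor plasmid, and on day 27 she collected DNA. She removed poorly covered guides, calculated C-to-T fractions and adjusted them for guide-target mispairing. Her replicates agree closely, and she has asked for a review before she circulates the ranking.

Most people would merge the two replicates and sort the guides by corrected editing, and that is the right thing to do here.

A day 27 harvest would deserve a second look if the cells had been making the editor continuously since infection. In such cultures, cells with little editor activity may outgrow the rest, so the edited fraction can sink and replicates can separate from about three weeks onward, however many cells are carried. One would then aim for days 10–17, confirm a stable period by time course and pool its reads.

Her cells, however, first received the editor on day 24. The preceding weeks of growth could not have favored low editor activity, because there was no editor. This is a three-day transient experiment, harvested at the usual time.

She should confirm that each retained guide has at least 100 reads in both samples and that absolute differences between replicates are small. She can then merge them and rank by edited reads / (total reads × correctly paired fraction). No additional harvests are needed.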